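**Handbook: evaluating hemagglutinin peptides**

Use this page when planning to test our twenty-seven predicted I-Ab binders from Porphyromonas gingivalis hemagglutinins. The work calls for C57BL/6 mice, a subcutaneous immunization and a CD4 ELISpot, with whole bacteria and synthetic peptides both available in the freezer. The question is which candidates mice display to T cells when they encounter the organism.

1. Immunize with peptide pools in adjuvant, because this expands rare specific cells. Injecting whole P. gingivalis subcutaneously can miss a genuine mouse epitope, a warning based on one case lacking a priming control.
2. Restimulate with peptides and killed bacteria in neighboring wells. Peptides can load straight onto I-Ab, so you need the bacteria to test processing.
3. Include candidates that were blank after bacterial immunization, because that result cannot exclude them.
4. Resolve responding pools in new mice, and advance the hemagglutinin peptides that pass both recalls.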